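# Use guanidine and a silica column for RNA from agar-producing seaweeds

In the agar-producing red seaweeds *Gelidium vagum* and *Gracilariopsis longissima*, phenol-free guanidine lysis with a silica column gives several times more RNA than CTAB with lithium chloride precipitation, and the RNA is more intact. Choosing CTAB because the tissue is rich in polysaccharide costs about three quarters of the yield or more. The specialist RNeasy PowerPlant kit also yields poorly, and phenol-based QIAzol lysis gives less intact RNA.

Use the standard RNeasy Plant Mini kit, or follow these steps for comparable results.

1. Vortex 150–200 mg of frozen powder for one minute in 0.5 mL of 8 M guanidine hydrochloride, 20 mM MES and 20 mM EDTA.
2. Centrifuge at 15,000 × g for five minutes.
3. Mix the supernatant with an equal volume of absolute ethanol and load it onto a silica RNA column.
4. Wash once with 400 µL of 3 M sodium acetate and twice with 500 µL of 70% ethanol.
5. Spin dry and elute in 20 µL of water.

With either method, add a precautionary DNase treatment before expression analysis.

A possible explanation is that these reds contain fewer column-fouling phenolics and polysaccharides than browns, so fast RNase inactivation and avoiding precipitation losses matter more. Alternatively, agar may swell and trap RNA in CTAB buffer. Neither cause is established.

The advantage may not extend to other agar producers, seasons or sites, and other reds differ. In *Grateloupia turuturu*, standard columns fail to give intact RNA, while the specialist kit and some CTAB recipes succeed. In *Chondrus crispus*, the highest-yielding CTAB recipes give poor integrity, while the standard kit gives enough intact RNA. In the green *Codium fragile*, standard columns give better integrity at similar yield.

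For brown seaweeds such as *Fucus* and *Ascophyllum*, phenol-free CTAB with lithium chloride is the right start. It gives more RNA than columns and usually better integrity, although integrity remains poor in *Sargassum muticum* and *Dictyota dichotoma*.

For unfamiliar material, extract three equal portions of one frozen powder by guanidine and column and three by CTAB. After DNase, a workable target is over 1 µg of clean RNA with a 28S/18S ratio of at least 1.0. This shows which method works, but not why. If only one passes, use it. If both pass, choose the consistently more intact, or else the easier. If neither passes, try the specialist kit or another CTAB recipe.

If CTAB already gives you enough clean, intact RNA, keep it. Otherwise, start with guanidine and a column for agar producers, use CTAB for browns, and compare both for anything else.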